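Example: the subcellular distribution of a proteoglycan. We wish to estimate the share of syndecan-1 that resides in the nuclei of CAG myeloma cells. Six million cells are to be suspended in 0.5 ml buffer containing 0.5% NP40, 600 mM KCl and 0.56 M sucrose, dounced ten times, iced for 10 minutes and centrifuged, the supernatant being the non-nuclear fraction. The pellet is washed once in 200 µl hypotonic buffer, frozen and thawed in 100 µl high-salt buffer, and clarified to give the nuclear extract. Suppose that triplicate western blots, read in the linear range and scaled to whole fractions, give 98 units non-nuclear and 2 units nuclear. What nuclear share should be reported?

The arithmetic gives 2%, but this assumes that nuclear syndecan-1 stayed in the nuclei during lysis. The first buffer contains 600 mM KCl, more than the roughly 400 mM salt commonly used to extract nuclear proteins deliberately. With detergent and douncing, much of the nuclear pool will probably enter the "non-nuclear" supernatant, and sucrose will not prevent this. The 2 units represent only what survived that extraction and was recovered afterwards.

Repeat with lysis in about 10 mM KCl, checking both fractions for a salt-extractable nuclear protein and for membrane markers. **No nuclear share should be reported from these data; the true value could be well above 2%.**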